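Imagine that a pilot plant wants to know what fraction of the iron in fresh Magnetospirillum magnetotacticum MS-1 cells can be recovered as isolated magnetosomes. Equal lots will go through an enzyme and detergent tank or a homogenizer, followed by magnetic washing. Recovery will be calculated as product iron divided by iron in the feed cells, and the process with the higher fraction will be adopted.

Taken straight, that ratio would score an unopened cell in the product as fully extracted. Whole cells do survive purification, alongside higher iron, after roughly 90% enzymatic lysis of frozen, stationary-phase M. gryphiswaldense MSR-1. That is known for one reagent at laboratory scale, so this plant needs its own count.

Let the feed contain F cells, each holding iron q, and let the product contain released iron R and n cells. Those cells carry at most about nq, so apparent recovery Y satisfies

R/(Fq) ≤ Y ≤ R/(Fq) + n/F.

The greatest overstatement is therefore n/F, the fraction of feed cells reaching the product. Percent lysis cannot supply it, because washing intervenes. It marks how large the error could be, and should not be subtracted.

Count the feed and each dispersed product using phase contrast with DNA staining, and confirm that deliberately added cells are recovered in the expected number. If n/F is small against the difference in Y and no aggregates could mask cells, compare recoveries unchanged. Otherwise, re-extract mechanically before choosing a process.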